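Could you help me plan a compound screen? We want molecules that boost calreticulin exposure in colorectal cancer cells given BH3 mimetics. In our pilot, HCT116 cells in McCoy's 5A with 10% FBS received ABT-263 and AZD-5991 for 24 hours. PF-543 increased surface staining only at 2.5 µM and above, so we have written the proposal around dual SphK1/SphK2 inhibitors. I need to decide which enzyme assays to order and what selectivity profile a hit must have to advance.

Most people would start by requiring activity against both enzymes, since PF-543 engages cellular SphK1 at low nanomolar concentrations and reaches SphK2 at roughly 1.25–2.5 µM. That filter could discard the compounds you want. Your FBS contains sphingosine-1-phosphate (S1P), the product of both kinases, which can signal at receptors and enter cells. SphK1 may have been fully blocked at your low doses while the medium made up the loss.

Settle the target before ordering anything.

1. Seed cells in complete medium. After 24 hours, rinse and move them to 5% delipidated FBS for all treatments. This is the change that matters most. Keep a parallel set in 5% ordinary FBS, preferably from the same lot.
2. Find a submaximal mimetic dose for each set, because lipid removal may sensitize cells. For the delipidated set, begin around 0.25 µM ABT-263 plus 0.125 µM AZD-5991.
3. Apply a PF-543 series, alone and with the mimetics, for 20–24 hours. Base your decision on 100 nM, and regard 5 µM as nonselective.
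4. For each serum, divide staining with mimetics plus PF-543 by staining with mimetics alone.
5. Verify the isoform genetically in delipidated serum. SphK1 overexpression should lower the signal if SphK1 restrains it. Micromolar ABC294640 cannot serve as a selective SphK2 control, because it engages SphK1 too.
6. Measure S1P in your ordinary medium and restore that concentration, bound to albumin. Loss of the nanomolar effect would support masking. This check matters because the idea rests on one cell line, and delipidation also removes other lipids and may alter free drug levels.

If 100 nM works after lipid removal, screen against SphK1 and keep selective hits, remembering that their efficacy may not extend to S1P-rich conditions in vivo. If micromolar doses remain necessary despite verified SphK1 inhibition, investigate SphK2 and off-target effects before committing to dual inhibitors.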